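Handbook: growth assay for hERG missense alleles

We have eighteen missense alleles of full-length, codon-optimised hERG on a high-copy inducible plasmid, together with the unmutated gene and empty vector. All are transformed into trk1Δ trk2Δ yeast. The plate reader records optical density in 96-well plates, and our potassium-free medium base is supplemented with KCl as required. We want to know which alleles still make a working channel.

Expect selection to need 5–10 mM KCl. At the customary 1 mM or less, even functional hERG fails to rescue, so every allele looks dead.

1. Titrate unmutated hERG and empty vector at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Use the assay base, because ammonium, pH and contaminating potassium shift the threshold.
2. Pregrow at 100 mM and wash thoroughly to prevent carryover. Inoculate at OD 0.05 in inducing medium buffered to pH 6.0 without potassium. Record for four to five days at room temperature, because rescue at 30°C needs verifying.
3. Take each growth rate as the slope of ln(blank-corrected OD) against time. Choose the largest reproducible hERG-minus-vector difference with vector nearly flat. This lies just below the host's growth threshold, because hERG lowers the potassium requirement only modestly.
4. Score alleles there against both controls. Include a known inactive allele, because discrimination among variants is unproven.
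5. Confirm similar growth at 100 mM to exclude toxicity.

Results differ between labs, so check the window with each new strain or base.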